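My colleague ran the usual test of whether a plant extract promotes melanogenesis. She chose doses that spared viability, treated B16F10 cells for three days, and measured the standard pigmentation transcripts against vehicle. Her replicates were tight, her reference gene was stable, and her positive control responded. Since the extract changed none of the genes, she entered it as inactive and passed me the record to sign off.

The bench work is sound, but the entry should read "no induction alone, potentiation untested". Her cultures contained no keratinocytes, the neighbors that feed melanocytes αMSH in skin. Anything that acts by boosting that input could have given the same flat result. A control that delivers its own stimulus would pass either way.

What is missing is a primed arm. She should try αMSH between 0.02 and 20 nM and keep the largest dose at which transcripts, tyrosinase and melanin remain at baseline. Around 0.2 nM is a reasonable expectation, whereas a strong dose risks masking the extract.

She should then cross her extract series, including vehicle, with the presence or absence of that dose, adding both at once and retaining the positive control. At 72 hours, each arm gets its own extract-free calibrator for 2^(−ΔΔCt). The interaction term from a two-way ANOVA on ΔCt tests whether priming matters.

This precaution rests on little evidence, and her verdict may survive. I would still wait for the repeat before signing, especially if the treated cells looked more dendritic.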